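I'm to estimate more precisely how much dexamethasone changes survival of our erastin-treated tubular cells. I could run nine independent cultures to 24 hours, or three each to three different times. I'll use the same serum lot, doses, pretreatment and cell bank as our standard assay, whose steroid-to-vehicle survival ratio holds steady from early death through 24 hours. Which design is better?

A lone endpoint makes me pause, since early differences can be wiped out during the wait. Small clots in a rat's brain can clear so fast that next-day sections show none. And in one tubular line, dexamethasone worsens erastin killing at 16 hours yet lessens it at 24, probably as iron storage outweighs glutathione loss.

But to mislead me, the effect has to change between the early phase and the harvest. Under exactly my conditions, it stays level. Three times would give me three noisier estimates of the same number.

I'll harvest all nine cultures at 24 hours, pair steroid and vehicle within each, and report the survival ratio with its confidence interval.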